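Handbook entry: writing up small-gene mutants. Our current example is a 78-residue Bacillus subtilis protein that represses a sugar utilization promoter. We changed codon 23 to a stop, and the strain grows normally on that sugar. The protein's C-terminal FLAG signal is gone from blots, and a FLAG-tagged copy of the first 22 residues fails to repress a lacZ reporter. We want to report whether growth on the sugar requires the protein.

The usual approach is to declare this allele null and the protein dispensable. However, the blot cannot see a peptide ending before FLAG, and adding FLAG to 22 residues may itself destroy their activity. The strain could still contain a fully working repressor.

1. List the upstream peptide and any products of downstream in-frame starts, because either could repress.
2. Build an allele making none of them. A stop at codon 2, with internal starts removed, keeps RNA differences small.
3. Assay wild type, the untagged codon 23 allele, this null and an empty control together. This step matters most, because it tests the molecule the mutant really makes.
4. Calculate (null − mutant)/(null − wild type) from normalized signals. Near zero supports lost repression, while near or above one indicates retention.
5. Trust the FLAG fragment only if it matches its untagged twin, since any tag can interfere.
6. Grow the null on the sugar. Normal growth shows dispensability under those conditions. If only the null struggles, check for rescue by the untagged fragment.

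How often tags mislead this way is unknown, so report the requirement as unresolved until you have checked.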